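What can an assay say about events that precede it? To detect interferon in stimulated monkey blood cells, workers block secretion and stain what accumulates inside. Anything released earlier is invisible. Sooty mangabey cells respond briskly but briefly, so a late block can make them seem unresponsive. Any measurement that starts late risks describing only the aftermath.

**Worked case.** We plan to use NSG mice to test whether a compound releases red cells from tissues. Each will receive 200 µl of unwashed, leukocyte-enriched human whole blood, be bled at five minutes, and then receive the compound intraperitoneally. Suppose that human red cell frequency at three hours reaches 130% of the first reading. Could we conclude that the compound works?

Like the secretion block, the first bleed opens the record after events have begun, leaving any rapid change unseen. The difference is that this reading also becomes a denominator. If it is temporarily low, ordinary recovery will look like a gain and be credited to the compound.

This product does give a low baseline. Human cells are already leaving the circulation before five minutes, apparently through sequestration, and normalized red cells tend to rise above 100% over 2–4 hours without treatment. The proposed result therefore would not establish activity.

Include vehicle controls matched for blood preparation, cell dose and body weight, and locate the trough by sampling a pilot densely from one minute. Mix about 20 µl of washed fluorescent mouse red cells into each dose. Then compare groups by recovery, calculated as the human-to-tracer ratio in blood divided by that injected.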